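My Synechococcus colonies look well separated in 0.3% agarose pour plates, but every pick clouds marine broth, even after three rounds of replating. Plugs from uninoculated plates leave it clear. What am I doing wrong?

Probably nothing. Your blanks suggest that the bacteria arrive with the inoculum, and they probably swim through 0.3% agarose to your colonies. Alternatively, they're attached to the Synechococcus cells. Put plugs from between colonies into marine broth: clouding means they're spread through the agarose, while clear broth points to bacteria travelling with the colony.

Lone cells often depend on neighbours to remove peroxide, so I'd plate on a filter over helper bacteria, which blocks swimmers but keeps that support:

1. Pour your agarose at 35°C with 100,000 helpers/mL, such as Alteromonas.

2. Use an exponential culture, ideally under 10% heterotrophs. If necessary, wash it on a 0.6 or 0.8 µm polycarbonate filter. For attached bacteria, vortex and remove clumps through a 2 µm filter first.

3. Lay a 0.2 µm polyethersulfone filter on the cooled plate and immediately spot 10 µl drops at 125 cells/mL. Dry completely in a flow hood (30 to 60 minutes), since wet spots let contaminants swim.

4. Seal, incubate upright and pick after four to six weeks. Averaging about one colony per spot supports clonality.

Not every strain cooperates, so include separate undiluted spots, and change helper if only those grow. Failing that, sort single cells or dilute to extinction with 1 mM pyruvate or filter-sterilised catalase. Antibiotics are my last resort, as they often kill the Synechococcus too.

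Keep the original culture going, replate contaminated picks, and confirm promising ones with three weeks in broth plus DAPI staining, since broth misses some contaminants.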